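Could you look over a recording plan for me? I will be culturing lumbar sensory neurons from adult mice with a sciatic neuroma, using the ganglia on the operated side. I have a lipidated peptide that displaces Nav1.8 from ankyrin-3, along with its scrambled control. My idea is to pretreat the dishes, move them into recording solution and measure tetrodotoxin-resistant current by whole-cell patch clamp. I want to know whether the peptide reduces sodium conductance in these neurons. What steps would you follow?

Your plan suits these cells. The preparation that causes trouble is the embryonic mouse sensory culture, where this peptide gives no detectable drop in conductance unless the neurons are stimulated with cAMP before recording. Yours are adult neurons from the injured side of a neuroma model, and those respond without added cAMP. You can therefore use the ordinary procedure.

1. Keep track of the side at dissection. Neurons from the uninjured side show no such drop, so mixing them in would dilute the effect you want to measure.

2. Divide each preparation between active and scrambled peptide, so that both groups come from the same animals and spend the same time in culture.

3. Pretreat both groups at the same concentration and for the same period. For reference, 30 µM lipidated peptide for 24 hours is an exposure that works in embryonic cultures.

4. Transfer the cells to recording solution containing 500 nM tetrodotoxin, which leaves mainly Nav1.8 current. Patch active and scrambled dishes on the same day.

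5. In whole-cell voltage clamp, note each neuron's capacitance and run a family of depolarizing steps. Convert each peak current to conductance by dividing it by the driving force, which is the test potential minus the sodium reversal potential. Fit conductance against voltage to get the maximum.

6. Examine maximum conductance both per cell and per picofarad. If one group has larger capacitance, you will then see how much of the normalized difference comes from that.

7. Calculate the percentage reduction as 100 × (1 − mean conductance with peptide ÷ mean conductance with scramble).

That comparison is a fair test of the peptide in injured-side neurons. Book the rig and record them unstimulated, as you proposed.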